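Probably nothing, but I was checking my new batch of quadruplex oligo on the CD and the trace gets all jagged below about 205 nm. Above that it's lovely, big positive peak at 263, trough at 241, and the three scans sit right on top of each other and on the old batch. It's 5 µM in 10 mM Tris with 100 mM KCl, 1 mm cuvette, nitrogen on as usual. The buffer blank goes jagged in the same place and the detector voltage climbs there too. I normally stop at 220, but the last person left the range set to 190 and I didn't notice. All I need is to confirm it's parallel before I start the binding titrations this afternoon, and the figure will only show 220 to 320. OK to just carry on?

Yes, carry on. A positive peak at 263 nm with a trough at 241 nm is the classic parallel signature, and your scans match each other and the old batch.

The jagged region is just the buffer. Chloride and Tris absorb strongly in the far UV, so little light gets through, the detector voltage climbs and the trace turns to noise. That's why the blank does it too, and it has no effect on your data from 220 to 320 nm.

There's no need to rerun. Subtract the blank, crop the plot and set the range back to 220 nm for this afternoon.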